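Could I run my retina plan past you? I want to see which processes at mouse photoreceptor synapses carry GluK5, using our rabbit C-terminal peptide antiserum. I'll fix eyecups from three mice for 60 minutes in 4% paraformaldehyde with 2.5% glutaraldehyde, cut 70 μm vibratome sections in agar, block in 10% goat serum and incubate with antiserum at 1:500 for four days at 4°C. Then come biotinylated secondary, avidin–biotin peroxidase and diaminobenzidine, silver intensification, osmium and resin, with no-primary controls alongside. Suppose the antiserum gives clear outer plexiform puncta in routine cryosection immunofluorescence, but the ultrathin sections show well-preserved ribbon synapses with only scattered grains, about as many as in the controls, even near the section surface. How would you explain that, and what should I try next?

Grains at control levels mean there is no specific labelling, yet the cryosection puncta say the antiserum finds something in that layer. So what changed? Poor penetration is a usual problem in 70 μm sections, but it should still leave label near the cut surface, and you have none there. The peroxidase or silver steps could have failed, although that would be easy to spot by looking for brown product before intensification.

The difference that worries me most is the fixative. An hour in 2.5% glutaraldehyde is excellent for ultrastructure, but it modifies lysines and heavily cross-links proteins. A short C-terminal epitope in a crowded synapse can easily be altered or buried, and four days in antiserum won't undo that. Beautiful ribbons with no label fit this well, so the blank doesn't show that GluK5 is absent.

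I'd compare 4% paraformaldehyde alone for roughly 20 to 60 minutes with the same fixative plus 0.05% glutaraldehyde, keeping your present mixture alongside. Cryoprotect in sucrose and freeze-thaw to help access, then check for outer plexiform diaminobenzidine puncta by light microscopy before embedding. If even the paraformaldehyde-only tissue is blank, check the detection reagents with a reliable rabbit primary.

Most likely, the initial glutaraldehyde masked your epitope. Fix lightly, do the antibody and peroxidase steps, and only then postfix in 2.5% glutaraldehyde, before silver intensification and osmium.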